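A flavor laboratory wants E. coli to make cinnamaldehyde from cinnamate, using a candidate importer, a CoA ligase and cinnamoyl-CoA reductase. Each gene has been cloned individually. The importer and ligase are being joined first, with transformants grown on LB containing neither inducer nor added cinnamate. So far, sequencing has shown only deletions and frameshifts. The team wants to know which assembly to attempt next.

Include the reductase in the assembly that joins importer and ligase. The reasoning starts from the fact that only survivors get sequenced. Suppose leaky expression converts trace acids from LB into thioester at rate f, while consumption runs at rate c. Ignoring dilution by growth, trapped CoA accumulates at f − c. With c near zero, even a tiny f could empty a small pool, favoring mutants. The reductase releases CoA using host NADPH, and its capacity need only match that tiny f. This argument is untested for cinnamate, so check whether intact clones return and retain both uptake and activation.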